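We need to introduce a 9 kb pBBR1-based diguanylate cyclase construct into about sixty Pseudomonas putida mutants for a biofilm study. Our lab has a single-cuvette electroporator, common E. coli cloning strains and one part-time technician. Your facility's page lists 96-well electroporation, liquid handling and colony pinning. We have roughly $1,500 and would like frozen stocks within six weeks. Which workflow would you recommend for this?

I'd use triparental mating in 96-well format, with pinning for the transfers. Most pBBR1 vectors are mobilizable, 9 kb is no obstacle, and you avoid sixty competent cell preparations. Electroporation can also rearrange pBBR1 plasmids carrying the cyclase gene rup4959, which could mimic a biofilm defect. Other cyclases may be unaffected, but mating is a cheap precaution. First confirm that your construct retains mob and that its marker differs from any in the mutants.

Use your cloning strain as donor and obtain a helper such as HB101 carrying pRK2013 or pRK600. Mix equal volumes of washed donor, helper and recipient, spot on LB and incubate overnight at 30°C. Select on M9 citrate with the plasmid's antibiotic, or cetrimide agar if any mutants are auxotrophs. Include donor-only and recipient-only controls, and run the empty vector in parallel.

Streak to single colonies and pin about 50 per strain to catch mixed morphologies. Check by PCR and freeze two clones of each type in 20% glycerol, in duplicate plates. PCR can miss rearrangements, so digest or sequence plasmids from strains that stay smooth. Keep passages few and any inducible promoter off, because high c-di-GMP favors suppressors.

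Allow two weeks for the helper and a six-strain pilot, two for the full set and two for stragglers. Consumables should be roughly $500 to $800, so get a quote for pinning before committing. A multichannel pipette will also handle sixty strains.

If the construct lacks mob, 96-well electroporation of cells washed in 300 mM sucrose is the better choice, with your own electroporator for the failures. In that case, verify plasmid structure in several independent clones.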